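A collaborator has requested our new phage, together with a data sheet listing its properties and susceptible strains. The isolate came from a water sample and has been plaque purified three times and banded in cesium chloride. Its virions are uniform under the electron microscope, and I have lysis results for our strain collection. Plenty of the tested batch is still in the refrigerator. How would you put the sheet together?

For today, the sheet can say: "This stock shows one morphotype and clears the strains below. It has not been sequenced and may contain several phages." Even your careful purification can leave two look-alike phages together, down to individual plaques, and either could contribute to the lysis. There is too little evidence to say whether that is common.

To replace that wording, use the refrigerated batch. Obtain deep reads from nuclease-treated virions and build a de novo assembly from all that pass quality filtering. Ask for every viral contig and the unmapped reads, since a report showing only the top contig can hide a second genome.

When essentially all viral reads belong to one genome, write "one phage within the detection limit." When multiple genomes assemble, develop a diagnostic PCR for each and check several newly picked plaques and the uninfected host, which might carry a prophage. Send a propagated, resequenced single-marker isolate if you get one, and otherwise declare the mixture. List strains as confirmed hosts only after showing phage multiplication, tracking each member of a mixture by quantitative PCR.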